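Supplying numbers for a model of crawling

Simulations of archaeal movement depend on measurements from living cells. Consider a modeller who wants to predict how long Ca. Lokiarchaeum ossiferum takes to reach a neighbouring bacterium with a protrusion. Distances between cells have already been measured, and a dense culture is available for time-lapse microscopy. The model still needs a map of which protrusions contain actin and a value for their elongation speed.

Most people would pick a leading eukaryotic actin probe and extract both inputs from one movie. Yet FastAct_X and SiR-actin stain this archaeon only faintly. Map actin with original FastAct instead, incubating a 1:1,000 dilution for no less than three hours. Obtain speed separately, as length change over time in unstained cells viewed by phase contrast. Since contact time equals distance divided by speed, and FastAct slows extension about twofold, stained rates would roughly double the prediction. That factor is uncertain, so check it using both preparations from one culture.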